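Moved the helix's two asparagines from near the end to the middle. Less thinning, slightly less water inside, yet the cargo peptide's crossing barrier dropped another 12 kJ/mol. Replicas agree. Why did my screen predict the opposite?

My best bet is that your screen misses dry disruption. Near the end, asparagines can draw in water and headgroups, which scores well but does little where crossing is hardest. In the middle, they can ease crossing by depleting lipid tails without admitting water.

Evidence for this is mixed across systems, so check it in yours. With each helix alone, count tail beads within 2.0 nm of it laterally and 0.5 nm of the midplane, over at least a microsecond. Fewer beads around the central design would support it. Counts may differ by only a few percent, so compare with replica errors.

If they do not differ, I would check these explanations in order.

1. The asparagines stabilize the cargo at the barrier. Compare asparagine contacts against cargo depth for both designs. More contacts at the barrier in the new design would support this, and would be worth adding to your screen.

2. The defect forms only when the cargo arrives. If you measured the helix alone or averaged across windows, you could have missed it. Recount water and phosphates within about 0.5 nm of the midplane, near the cargo, in the barrier windows only. If the ranking flips, screen with cargo present.

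3. The starting state became less stable. The original asparagines may have held the cargo at the interface, so moving them makes that well shallower. Zero both profiles in bulk water and see whether the peak fell or the well rose. A shallower well alone need not improve permeation.

4. The replicas share a sampling bias. Agreement means less if all began from one pull. Seed the barrier windows from the opposite direction, and extend sampling if the profiles differ by much of your 12 kJ/mol.

If that leaves it unclear, weaken only the attraction between the asparagine side chains and the cargo, then recompute the profile. Losing most of the gain would point to direct contact.

For the next depth screen, if the tail counts hold up, rank by depletion relative to polyleucine, using water to break ties. Otherwise, run a few short windows with the cargo near the barrier. Either way, calibrate the scores against your full profiles. Revisit rejected designs with central polar residues too, since you may have discarded good ones.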